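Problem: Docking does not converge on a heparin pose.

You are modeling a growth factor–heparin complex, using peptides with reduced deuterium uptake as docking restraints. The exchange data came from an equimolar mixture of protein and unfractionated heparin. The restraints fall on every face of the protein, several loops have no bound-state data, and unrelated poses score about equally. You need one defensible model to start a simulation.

Collect new restraints at about five proteins per heparin chain, with 2:1 and heparin-free samples alongside, and include labeling of 30 seconds or less. Long chains engage several proteins at once, so even a 1:1 mixture can protect everything and erase peptides. Rescoring cannot recover that information.

Dock against regions that are reproducibly protected with the least heparin and strengthen with more. This ratio has not worked uniformly across laboratories, so verify that coverage returns and protection becomes local. Cut heparin further if protection stays global, or add it gradually if none appears.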